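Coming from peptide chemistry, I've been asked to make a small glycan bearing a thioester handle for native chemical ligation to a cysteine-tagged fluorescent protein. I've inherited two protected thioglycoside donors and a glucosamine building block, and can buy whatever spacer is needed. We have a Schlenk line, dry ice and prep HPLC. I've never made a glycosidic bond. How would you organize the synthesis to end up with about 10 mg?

Install the thioester last, because it won't survive basic deprotection, and sulfur hampers hydrogenolysis. A thioester in the acceptor can also spoil the couplings unless you activate the donor first, probably because thioglycoside promoters attack its sulfur too.

1. Buy N-Cbz-aminopentanol as the spacer and start at about 0.2 mmol.
2. Check your blocks by NMR. A 2-O-ester, N-Troc or phthalimide directs trans glycosylation, and internal residues need one selectively removable group.
3. Build outward from the spacer, practicing first. Dry acceptor and 1.3 equivalents of donor with 4 Å sieves in dichloromethane. Add NIS (1.5) and TfOH (0.15) at −40 °C, warm towards 0 °C, then quench with triethylamine and thiosulfate.
4. Form the acetamide, remove esters and hydrogenate.
5. Acylate the amine with a thioester-bearing NHS ester near pH 7.5, then purify by acidic HPLC.

For long storage, attach a hydrazide instead and convert it with nitrite and thiol before ligation.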